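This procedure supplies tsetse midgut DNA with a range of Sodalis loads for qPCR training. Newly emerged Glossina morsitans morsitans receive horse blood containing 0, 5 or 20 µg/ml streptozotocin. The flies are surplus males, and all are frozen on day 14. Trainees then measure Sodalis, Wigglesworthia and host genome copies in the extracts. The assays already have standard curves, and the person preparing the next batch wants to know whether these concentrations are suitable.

Rejecting these concentrations on fertility grounds would protect a breeding step that this procedure does not contain. Streptozotocin at 2.5–20 µg/ml is a problem when treated females must found a line, since it shrinks their ovaries and stops deposition after one cycle despite normal Wigglesworthia. These flies are males destined for the freezer, so use the listed concentrations.

1. Assign males randomly to the three groups, so that starting symbiont loads are comparable.
2. Offer the appropriate blood about every 48 hours to maintain exposure. Record refusals and deaths, because flies that feed poorly receive less drug.
3. Freeze all groups on day 14 and extract the midguts identically, since age and handling affect the measurements.
4. Quantify a single-copy Sodalis gene, such as exochitinase, with untreated extracts and no-template wells as controls for assay failure and contamination.
5. Divide each symbiont's genome copies by host genome copies to correct for tissue input.
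6. Label the extracts by measured load, because treated adults may retain some Sodalis.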